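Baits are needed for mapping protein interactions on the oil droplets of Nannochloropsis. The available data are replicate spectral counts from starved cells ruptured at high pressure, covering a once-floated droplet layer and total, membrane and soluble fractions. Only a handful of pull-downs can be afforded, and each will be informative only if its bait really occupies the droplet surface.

Counts scale roughly with amount times length, so a protein's share is A = (count/length)/Σ(count/length). Enrichment is A(droplets)/A(control). Contamination can lower the numerator, and displaced coat can raise the denominator. A genuine coat protein could therefore score one against every control while A(droplets) remains high.

It follows that the marker's ratio should neither define a threshold nor disqualify the sample. Admit baits on high A(droplets) alone, excluding obvious contaminants, and keep induction and predicted anchors subordinate. This mechanism is plausible but untested, so verify tagged baits against a neutral lipid stain.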